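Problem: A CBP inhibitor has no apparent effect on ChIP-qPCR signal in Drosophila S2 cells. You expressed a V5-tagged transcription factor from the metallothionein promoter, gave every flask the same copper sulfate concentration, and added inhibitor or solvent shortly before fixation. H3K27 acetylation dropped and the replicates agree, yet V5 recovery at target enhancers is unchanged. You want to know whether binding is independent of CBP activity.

Measure nuclear V5 protein in both arms by quantitative immunoblot, following the exact ChIP schedule, and match the levels if they differ. To do so, run a copper dilution series with the inhibitor present and select the concentration that reproduces the solvent arm's protein level. Repeat the ChIP at those concentrations, verifying abundance and loss of acetylation in that batch.

Equal copper does not guarantee equal protein, because drugs that act on transcription can also act on the construct. Below saturation, recovery roughly follows the amount of factor multiplied by binding per molecule, so a rise in one can cancel a fall in the other. Spike-in chromatin will not fix this. Dividing by band intensity is also unreliable, since binding may saturate or be cooperative.

Brief CBP/p300 degradation can raise a doxycycline-driven transgene, but that evidence comes from one mammalian line, so let your blot decide for fly cells. If levels already agree, your result stands. Until you know, report only that signal was unchanged at equal copper doses.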